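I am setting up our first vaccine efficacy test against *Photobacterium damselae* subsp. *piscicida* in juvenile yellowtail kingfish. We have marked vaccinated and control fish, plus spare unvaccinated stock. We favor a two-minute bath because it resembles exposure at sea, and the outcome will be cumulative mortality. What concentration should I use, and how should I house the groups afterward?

Settle how the bacteria will enter before you settle the concentration. Intact skin appears to keep them out, so even 10⁷ CFU/mL tends to cause too few deaths to reveal protection. A small wound makes mortality rise with dose.

With ethical approval, anesthetize each fish, make a single 1–2 mm tail cut while blinded to group, and move it promptly into the aerated bath. Verify the concentration by plating.

Rehearse this three weeks earlier on your spare stock at tenfold steps from 10⁴ to 10⁷ CFU/mL, with about 20 fish per step over two tanks. Include uncut fish, since support for wounding is still thin. Adopt the dose that gives 60–80% mortality.

House equal numbers of both groups together in every tank at about 22°C. This balances tank effects, and spread to uninjured fish is rare. Cut fish may be more vulnerable, so hold cut, sterile-bath controls in both shared and separate water.

Euthanize moribund animals and confirm infection by kidney culture and PCR. Your result may miss protection at the skin itself.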